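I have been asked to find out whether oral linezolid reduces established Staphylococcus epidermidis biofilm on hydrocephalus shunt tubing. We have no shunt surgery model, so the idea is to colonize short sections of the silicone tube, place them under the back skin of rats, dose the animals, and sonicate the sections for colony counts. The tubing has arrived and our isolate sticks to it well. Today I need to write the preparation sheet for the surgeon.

I must slit every section lengthwise before inoculation and have it implanted with the open channel facing down on the tissue. Nothing flows through shunt tubing buried under skin. Left whole, it plugs with tissue and immune cells, which probably keeps drug out. Sonication would then release the protected bacteria, and linezolid could look useless even if it works.

My sheet will specify matching 1 cm lengths, halved, soaked overnight in serum, exposed to about 10⁶ cells/mL for 90 minutes at 37°C, and rinsed. The surgeon should check for flipped or overlapping halves in every rat, including controls. Dosing will begin once untreated counts level off. I will average log10 CFU within each rat and subtract the treated group mean from the vehicle group mean.

The evidence for opening tubes is thin and comes from mice, and linezolid might get inside anyway. I can check by piloting whole and halved sections, each with drug and vehicle. Any success will apply to biofilm touching tissue, so I cannot promise clearance of a closed shunt.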